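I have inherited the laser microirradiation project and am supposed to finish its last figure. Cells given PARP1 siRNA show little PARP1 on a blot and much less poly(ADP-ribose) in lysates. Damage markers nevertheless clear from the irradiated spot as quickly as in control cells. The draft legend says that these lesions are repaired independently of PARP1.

My blots describe whole cells, but a tiny spot could concentrate whatever enzyme survives. I need to look there.

I'll stain endogenous PARP1 and poly(ADP-ribose) before irradiation, within the first minute and repeatedly until repair finishes, since recruitment might only be delayed. For each stain, I'll subtract surrounding nuclear intensity from spot intensity, then divide knockdown by identically transfected controls wherever those show clear enrichment.

The legend stands only if both signals stay near background throughout. Otherwise I'll write "unchanged at this depletion, requirement unresolved" and repeat the imaging in knockout cells.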